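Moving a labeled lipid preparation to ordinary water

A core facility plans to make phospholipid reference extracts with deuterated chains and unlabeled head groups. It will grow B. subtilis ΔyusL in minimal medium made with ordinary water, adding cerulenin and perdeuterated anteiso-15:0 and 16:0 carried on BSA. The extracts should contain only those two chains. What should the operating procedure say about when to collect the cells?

A dilution factor predicts how much inherited lipid remains, but it does not establish that a culture is ready. In heavy-water minimal medium, two 1:20 passages predict a 0.25% remainder, whereas the count quoted for clearing native chains and adapting this strain is five to eight. Ordinary water needs its own count, found as follows.

1. Find a dose of fresh cerulenin that prevents growth unless fatty acids are present.
2. Specify the highest level of native chains the reference extract may contain.
3. Passage at 1:20 whenever the OD600 reaches 0.8–1.0. Time each cycle, and analyze the starter and every cycle by GC/MS.
4. Maintain an inhibitor-only culture alongside. If it grows, return to step 1. A flat OD confirms inhibition, though synthesis too weak to support growth could go unnoticed.
5. If native chains linger or cycle times drift, continue passaging. Look for any lingering chains in a medium-plus-BSA blank.

Write the resulting count into the procedure for scheduling, and authorize collection when GC/MS meets the specification and cycle times are stable.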